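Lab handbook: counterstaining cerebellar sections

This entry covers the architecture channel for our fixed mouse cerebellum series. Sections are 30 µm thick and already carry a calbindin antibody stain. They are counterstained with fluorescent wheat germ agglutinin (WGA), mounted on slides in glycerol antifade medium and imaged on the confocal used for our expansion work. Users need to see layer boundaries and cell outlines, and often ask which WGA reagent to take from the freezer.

WGA has few lysines, so amine anchoring holds it poorly in expansion gels. Those samples call for biotinylated WGA, acrylamide-modified streptavidin and a biotin-coupled dye. These sections go straight onto slides, so proceed normally.

1. Stain with ordinary fluorescent WGA, because nothing here depends on gel anchoring.
2. Wash before mounting, since unbound lectin adds background.
3. Set exposure on a mounted section, as no digestion or swelling follows.

Reports of loss in gels vary between labs, so check retention yourself if you ever expand this material.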